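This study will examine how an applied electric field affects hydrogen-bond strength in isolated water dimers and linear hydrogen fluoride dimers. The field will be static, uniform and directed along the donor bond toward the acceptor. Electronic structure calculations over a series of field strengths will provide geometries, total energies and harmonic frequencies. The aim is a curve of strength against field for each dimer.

The primary outcome will be binding energy relative to monomers in the same field:

D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F).

We will optimize each dimer and its free monomers at every field, at one level of theory, with the free dipoles aligned to the field. Zero-field references would wrongly count the monomers' own stabilization as binding. Only converged points will be used, as wavefunctions can fail around 1.5–2.5 V/Å.

We expect binding to increase above about 0.5 V/Å. Hydrogen-bond lengths in these dimers change little up to about 2 V/Å and would conceal that increase, so they will be tabulated only as geometry.

The donor stretching red shift from zero field, less the isolated monomer's shift, will be compared with the energies as supporting evidence. It cannot be the primary outcome because the stretch shifts near 0.5 V/Å with almost no change in binding.

At zero field and the highest working field, we will also obtain interaction energies from same-field monomers frozen in their dimer geometries and orientations. If both energies show the same trend, we will present D alone. If they diverge, we will present D as overall stability and the interaction energy as the strength of the contact.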